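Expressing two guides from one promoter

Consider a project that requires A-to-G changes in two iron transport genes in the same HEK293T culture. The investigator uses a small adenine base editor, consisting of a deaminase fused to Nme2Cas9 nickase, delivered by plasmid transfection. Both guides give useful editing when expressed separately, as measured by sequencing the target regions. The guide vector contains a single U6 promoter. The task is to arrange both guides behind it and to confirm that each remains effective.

The customary solution is to flank each guide with elements that cut it out of the shared transcript. Its drawback is added length and more complicated cloning, a cost that is sometimes avoidable. Base editors made from engineered, RuvC-dead Cas12j-8 can use plain repeat-spacer arrays in HEK293T cells, so with those proteins a bare array is the sensible first attempt.

The protein in this project is a Cas9. It uses sgRNAs with long scaffolds, and it has no activity that separates them, whether its nuclease sites are intact or not. Release elements therefore earn their space, and the customary design should go ahead. Self-cleaving ribozymes are one established choice.

1. Retain the exact spacer and Nme2Cas9 scaffold of each validated guide.
2. Put a hammerhead ribozyme before each spacer. Make its first six bases the reverse complement of the first six bases of that spacer, so that it cleaves at the start of the guide.
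3. Put an HDV ribozyme immediately after each scaffold to define the other end.
4. Join the two units with a short linker, place them after U6, and add the terminator. Allow roughly 110 extra bases per guide for the ribozymes, and inspect the design for thymine runs that could stop transcription prematurely.
5. Have the cassette synthesized and sequence the entire cloned insert, because repeated segments can recombine.
6. Transfect replicate wells with the cassette, with each original guide plasmid, and with both original plasmids together. Use equal amounts of editor and total guide DNA throughout, and include a control without guide.
7. Sequence both targets after about three days. At each edited base, divide the cassette's editing by that of the two-plasmid mixture.

Accept the cassette when both ratios are close to one within replicate variation. If one guide lags, examine the predicted folding of its hammerhead or exchange the two positions. If the cassette and the mixture both fall below the single guides, look first at guide dose and competition for the editor.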